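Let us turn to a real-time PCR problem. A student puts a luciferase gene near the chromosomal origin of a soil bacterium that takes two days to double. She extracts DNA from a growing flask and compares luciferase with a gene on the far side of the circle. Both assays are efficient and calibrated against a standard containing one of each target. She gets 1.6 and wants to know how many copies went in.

It may well be one. Chromosomes caught midway through replication have two origins and one terminus, and a cell that divides slowly may also spend a long time copying its DNA. Fork speeds from other species cannot exclude that.

She should quantify luciferase against a single-copy gene within 10 kb, outside her vector and its homology arms. Because these loci replicate together, one insertion gives about 1. Few slow growers have been characterized, so she should also compare that neighbor with the distant gene in equally grown wild type, measuring the bias directly.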